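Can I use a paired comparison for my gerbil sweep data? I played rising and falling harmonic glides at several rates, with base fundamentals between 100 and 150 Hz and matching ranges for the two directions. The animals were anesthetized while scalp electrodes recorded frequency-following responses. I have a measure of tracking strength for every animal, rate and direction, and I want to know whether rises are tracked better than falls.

Yes. Varying the base causes trouble when a listener labels a single glide, because high sounds draw the answer "up" even when they fall. That is the reason behavioral tests often use an odd-one-out choice.

Your gerbils were anesthetized and chose nothing, so this response bias cannot enter. Neural tracking can depend on frequency, but your directions cover matching ranges. Subtract falling from rising strength within each animal and rate, then run the usual repeated-measures analysis with the animal as the unit. Report the differences with confidence intervals.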